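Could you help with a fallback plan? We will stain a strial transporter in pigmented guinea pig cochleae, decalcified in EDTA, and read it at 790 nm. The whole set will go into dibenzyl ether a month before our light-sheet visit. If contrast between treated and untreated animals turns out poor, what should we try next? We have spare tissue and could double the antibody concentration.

Before changing the antibody, consider that month between preparation and measurement. A specimen's own optical properties can drift, and anything drifting at your wavelength gets booked to the target. Bacteria growing in dark wood extract offer an example: they can lighten it, probably by degrading components, so that fading colour cancels rising cloudiness and growth looks absent.

Your background would probably move the other way. Extra strial light in both groups would shrink their ratio, and you might dismiss a real treatment effect. More antibody would leave that light untouched.

In pigmented mice, the stria acquires nonspecific fluorescence at 647 and especially 790 nm after one to two weeks in dibenzyl ether, sometimes exceeding the stain. The cause is unknown, and in guinea pigs this is only a suspicion. Test it by imaging cochleae without primary antibody on the first day and weekly thereafter, at fixed settings. A rising strial signal would identify the artefact and set your storage limit.

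Then clear the spare tissue just before a session and image within a week. If it must wait, try ethanol dehydration followed directly by ethyl cinnamate, checking that the extra remaining pigment doesn't hide your transporter. Keep either preparation off the rocker to protect the organ of Corti.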